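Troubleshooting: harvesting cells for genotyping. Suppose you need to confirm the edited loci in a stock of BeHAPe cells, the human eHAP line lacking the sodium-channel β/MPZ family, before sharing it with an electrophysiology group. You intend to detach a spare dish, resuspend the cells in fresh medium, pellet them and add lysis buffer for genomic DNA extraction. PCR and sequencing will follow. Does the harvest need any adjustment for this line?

No adjustment is needed. The handling problem with BeHAPe arises when living cells are prepared for patch clamp. Fresh medium at resuspension causes membrane blebs that make them unusable on the rig, and the remedy there is to wash, resuspend and replate in conditioned medium. Your spare dish is going into lysis buffer. No electrode has to seal onto these cells, and the shape of their membranes has no bearing on the sequence at the edited loci. Waiting over a week for conditioned medium would gain you nothing.

Pellet the cells, remove the supernatant and extract the DNA by your normal procedure. Measure its concentration, then amplify across each edited site. Include a no-template reaction and, if available, parental DNA. Sequence the products and compare them with the expected alleles.

If a reaction fails, check the usual causes, such as too much or too little template, carried-over inhibitors, the annealing temperature, or a primer site lying within a deletion. Go ahead with the fresh-medium harvest and genotype the stock as usual.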